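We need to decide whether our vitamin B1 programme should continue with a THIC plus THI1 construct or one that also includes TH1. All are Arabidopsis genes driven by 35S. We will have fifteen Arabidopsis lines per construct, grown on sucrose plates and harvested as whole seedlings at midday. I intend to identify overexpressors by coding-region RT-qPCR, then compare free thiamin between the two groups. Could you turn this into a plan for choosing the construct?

The most important change is how lines qualify for the comparison. With either construct, THIC and THI1 totals can sit near wild type while the transgenes are expressed and free thiamin is more than ten times higher. TH1 overexpression generally does show in its total. Your filter could therefore discard productive lines and make the three-gene construct look like the only one working.

1. Grow both groups with wild type on replicate plates. A convenient arrangement is to take RNA and metabolite samples from the same plates at your midday harvest.

2. Run transgene-specific RT-qPCR for THIC and THI1 beside the coding-region assays, confirming that wild type gives no transgene signal. Your existing assay can serve for TH1.

3. You can scale totals to wild type and transgene signals to one weak confirmed expresser. These scales differ, so do not calculate the transgene's share from them.

4. Admit every line that expresses its transgenes, however ordinary its THIC and THI1 totals look.

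5. Prepare extracts. One option is to extract 120 mg of seedlings for 30 minutes at 74°C and divide the extract in two. Incubate one half with 10 U of acid phosphatase at 45°C, and the other with an equal volume of water at 4°C, both for 24 hours.

6. Quantify free thiamin, thiamin monophosphate and thiamin pyrophosphate (TPP) in the untreated half by LC-MS/MS. Their molar sum should match thiamin in the treated half, which gives total B1.

7. Report free thiamin and total B1 separately. Free thiamin is roughly 3% of wild-type seedling B1, so expect about a threefold total at best. Thiamin can even rise while TPP falls, leaving no net gain.

Compare the groups with independent lines as the replicates, and continue with the construct that more consistently raises total B1.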